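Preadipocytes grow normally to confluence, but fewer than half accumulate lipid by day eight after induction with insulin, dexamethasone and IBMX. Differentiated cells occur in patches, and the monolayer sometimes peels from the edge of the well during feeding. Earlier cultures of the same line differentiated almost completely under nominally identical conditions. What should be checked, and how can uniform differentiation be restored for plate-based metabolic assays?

The likeliest cause is loss of differentiation capacity through extended passage or overgrown stock cultures. Thaw an early vial, split at about 70% confluence and, assuming these are 3T3-L1 cells, maintain them in calf serum. Next most likely are a changed FBS lot and deteriorated inducers, especially IBMX. One plate comparing current and early cells in two serum lots, with old and fresh inducers, will separate these. Test for mycoplasma alongside.

Induce two days after confluence in high-glucose DMEM with 10% FBS, 0.5 mM IBMX, 1 µM dexamethasone and 1 to 2 µg/mL insulin. After 48 to 72 hours, switch to medium with insulin alone for two days, then feed every other day. If conversion remains poor, add 1 to 2 µM rosiglitazone during induction, using it consistently because it affects metabolism.

Peeling usually reflects a taut monolayer disturbed by feeding. Coat wells with collagen or 0.1% gelatin, avoid vacuum aspiration, leave a little medium behind and add warm medium slowly down the wall.

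If wells remain uneven, differentiate in dishes, detach gently around day six to eight and replate the pooled cells into coated assay plates, allowing two days to recover. Aim for about 90% lipid-positive cells and a reproducible insulin response, then bank the parent culture and reserve that serum lot.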